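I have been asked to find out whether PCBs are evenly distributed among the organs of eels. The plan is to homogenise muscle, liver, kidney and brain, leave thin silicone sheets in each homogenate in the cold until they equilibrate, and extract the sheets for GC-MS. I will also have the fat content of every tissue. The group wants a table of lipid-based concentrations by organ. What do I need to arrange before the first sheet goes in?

I need a microbalance. Silicone soaks up lipid, and the PCBs in that lipid reach the extract, so dividing amount by sheet mass reads high.

Scaling a correction to my fat figures is tempting. But in cold marine mammal homogenates, sheets gain about half as much weight in brain as in the leaner kidney. Eel organs may be just as misleading.

So I will weigh each sheet clean and dry, then wipe, briefly rinse, dry and reweigh it after exposure. Triplicates and blanks for each organ will tell me whether the gain stands above weighing noise. I will also confirm that it matches the lipid I can extract from the sheets, less the blanks.

Each sheet's own fractional gain, f, is probably my best starting point in C = A / [m(1 + Kf)]. A is the blank-corrected amount, m the initial mass and K the congener's lipid/silicone partition coefficient. My table gets K × C, with organ-mean gains substituted where noise dominates.

I will book the balance and run the lipid check first.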